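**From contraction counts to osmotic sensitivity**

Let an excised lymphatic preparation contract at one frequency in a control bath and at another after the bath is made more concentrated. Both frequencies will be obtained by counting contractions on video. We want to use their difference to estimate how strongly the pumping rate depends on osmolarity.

The natural first move is to add sorbitol and divide the frequency change by the osmolarity change. As simple bookkeeping, however,

observed change = osmotic effect + solute's own effect + drift.

Subtracting a time-matched control removes drift. The other two terms rise together with dose, so replication cannot separate them. The solute term is substantial in rat diaphragm lymphatics, where exchanging 33 mM glucose for sorbitol roughly halves frequency at constant osmolarity. Elsewhere, sorbitol should be treated as suspect.

We therefore need a solute whose own term is small. In rat diaphragm, mannitol replacing half that glucose largely preserves frequency for about 20 minutes. Other preparations need their own window, found by comparing vessels with and without mannitol at equal osmolarity.

The baseline must also be unsuppressed, and 23 mM glucose slows mouse popliteal vessels. Hence, fix glucose at a level that matches the frequency near 5 mM, hold salts constant and vary mannitol. Finish diaphragm recordings within about 20 minutes of first exposure, and calculate sensitivity as (test frequency change − control frequency change) / osmolarity change.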